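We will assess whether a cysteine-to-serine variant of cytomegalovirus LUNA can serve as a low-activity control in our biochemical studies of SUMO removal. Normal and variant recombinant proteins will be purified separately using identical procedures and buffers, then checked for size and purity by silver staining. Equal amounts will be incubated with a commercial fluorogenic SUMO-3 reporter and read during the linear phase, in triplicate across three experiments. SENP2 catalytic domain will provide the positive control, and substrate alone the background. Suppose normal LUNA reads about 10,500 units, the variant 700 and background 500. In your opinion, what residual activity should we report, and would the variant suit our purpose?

The reporter fluoresces when its dye is cleaved from SUMO-3, whichever enzyme does the cutting. A co-purifying protease could therefore mimic LUNA activity. However, if LUNA were inactive and a contaminant supplied the signal, identically purified preparations should read similarly. Here the net signals are 10,000 and 200 units, requiring a fiftyfold difference in contamination, which is unlikely for matched preparations differing by one residue.

Conversely, something in the variant preparation might inhibit cleavage or quench the dye. It would have to remove about 98% of the signal while being largely absent from normal LUNA prepared in the same buffers. Silver staining cannot exclude small molecules, but nothing in the procedure suggests a source for one. Loss of a cysteine needed for activity is much the simpler explanation.

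Residual activity is (700 − 500)/(10,500 − 500), so it should be reported as about 2% of normal LUNA after background subtraction, a roughly fiftyfold reduction. Whether that small remainder differs from zero depends on the scatter around the blank. Either way, the variant is a suitable low-activity control under these assay conditions.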